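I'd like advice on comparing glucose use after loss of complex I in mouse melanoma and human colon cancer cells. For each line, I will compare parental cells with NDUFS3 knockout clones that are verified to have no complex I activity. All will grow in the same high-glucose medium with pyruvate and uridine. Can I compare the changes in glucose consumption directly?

Yes. Such comparisons need extra preparation when a drug supplies the block, because a concentration that stops respiration in one line can fall far short in another. Each line then needs its own lowest fully blocking dose, checked for specificity against knockouts.

Your clones lack the activity genetically, so drug sensitivity plays no part and there is nothing to titrate. Measure glucose depletion over the same interval in replicate cultures, and normalize to cell number over that interval. Express each knockout relative to its own parent, and compare those ratios as planned.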